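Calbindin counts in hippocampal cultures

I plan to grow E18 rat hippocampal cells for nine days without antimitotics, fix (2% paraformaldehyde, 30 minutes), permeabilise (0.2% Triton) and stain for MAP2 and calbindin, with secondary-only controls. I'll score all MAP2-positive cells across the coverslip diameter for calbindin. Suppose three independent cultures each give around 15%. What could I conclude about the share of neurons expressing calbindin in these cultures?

MAP2 marks neuronal cell bodies and dendrites, and by nine days it clearly outlines the neurons in an E18 hippocampal culture. Calbindin is a soluble calcium-binding protein found in a subset of them. Thirty minutes in 2% paraformaldehyde is adequate to fix it in a monolayer, and 0.2% Triton lets both antibodies in. Choosing cells by MAP2 and then checking for calbindin therefore gives a fraction of neurons directly. Scoring across the whole diameter samples both centre and edge and avoids picking attractive fields, while the secondary-only controls show the background from the secondary antibodies and autofluorescence.

Without antimitotics, astrocytes will multiply, which might seem likely to dilute the percentage. To do that, they would have to be counted as neurons. They have little or no MAP2 staining and a different shape, so they stay out of both the numerator and the denominator. Any influence they have on neuronal maturation is part of the culture condition you are describing.

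You could conclude that about 15% of the neurons in these cultures, roughly one in seven, express calbindin at levels detectable by immunostaining at nine days in vitro. Agreement among three independent cultures shows that this is a reproducible feature of your preparation.

Report the three percentages, their mean and spread, and the number of neurons scored in each, treating the culture as the replicate. As a rough guide, counting 300 neurons gives a sampling standard error of about two percentage points, so values such as 13%, 15% and 17% would be in good agreement.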